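Dear colleague,

It is easy to read a gene list from fly cells sorted on the breathless reporter as a list of airway genes. The reporter is famous for marking embryonic airways, after all. But it marks several other tissues too, and their transcripts land in the same tube.

Heart researchers risk a similar slip with smooth muscle actin, a sign of activated fibroblasts in mammals. When an inhibitor blocks regeneration in surgically injured zebrafish hearts, more cells display it, yet they lack a fibroblast reporter. Each label covers more than its reputation suggests.

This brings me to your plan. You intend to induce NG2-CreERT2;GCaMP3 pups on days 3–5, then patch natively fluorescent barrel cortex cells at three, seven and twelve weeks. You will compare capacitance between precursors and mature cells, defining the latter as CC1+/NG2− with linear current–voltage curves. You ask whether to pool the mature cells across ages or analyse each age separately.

Either analysis takes a category's name on trust. Where its defining features extend to other cells, the category inherits their properties. Your rule is as overinclusive as the fly reporter, since premyelinating cells satisfy it. As in the fish, the expected biology makes the error persuasive: older mice should have myelin. You would be reporting an intermediate stage's capacitance as the endpoint.

This line adds its own twist. GCaMP3 becomes harder to see as oligodendrocytes mature, so even your twelve-week group will probably consist of differentiating cells without myelin basic protein (MBP). Add biocytin fills and MBP staining, and group by demonstrated stage before considering age. Wherever sheath evidence is missing, write "differentiating (putatively premyelinating) oligodendrocytes", and state that you selected them by live fluorescence.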